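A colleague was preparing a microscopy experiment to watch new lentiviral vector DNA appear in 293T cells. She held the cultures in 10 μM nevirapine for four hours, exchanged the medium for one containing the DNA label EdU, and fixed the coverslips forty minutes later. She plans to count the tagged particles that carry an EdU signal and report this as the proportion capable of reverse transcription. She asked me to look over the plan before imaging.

That count could label capable particles as defective because they have not yet resumed. Following such a long, strong block, expect little synthesis for hours, even in fresh medium. Correcting for particle decay may still leave the expected signal too high. She should fix coverslips at the exchange, hourly and much later, alongside untreated and continuously inhibited cultures given matching exchanges. She should then compare signal growth with the untreated initial rise on one scale, confirming it by qPCR. Evidence for slow recovery is limited, so that comparison should set her labeling window.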